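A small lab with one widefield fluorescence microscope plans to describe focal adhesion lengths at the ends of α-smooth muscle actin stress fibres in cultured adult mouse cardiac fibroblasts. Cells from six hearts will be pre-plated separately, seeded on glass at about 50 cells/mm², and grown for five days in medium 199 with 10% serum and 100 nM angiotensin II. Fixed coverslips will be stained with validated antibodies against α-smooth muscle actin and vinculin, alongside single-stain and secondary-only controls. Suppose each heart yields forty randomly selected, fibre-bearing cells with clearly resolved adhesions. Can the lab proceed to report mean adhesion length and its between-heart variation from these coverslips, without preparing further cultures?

The aim is descriptive, so what matters is whether the lengths can be measured and whether anything besides the heart of origin separates the six sets of coverslips.

Widefield resolution with a high-aperture objective is roughly 0.3 µm, whereas adhesions anchoring stress fibres are typically several micrometres long. Haze is modest in flat cells, and the adhesions are stated to be clearly resolved. Bleed-through from a bright actin fibre could lengthen the apparent vinculin plaque, especially in strongly expressing cultures, but the single-stain controls would reveal it, and the secondary-only controls cover nonspecific background.

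Glass, serum and angiotensin II all favour myofibroblast differentiation and large adhesions. That would complicate a claim about angiotensin II itself or about the intact heart, but here these shared conditions simply define the population being described. Cultures might differ in the fraction of cells that differentiate, yet sampling only fibre-bearing cells keeps that fraction from directly shifting the mean. Pre-plating can carry over some mural cells that express the same actin, although a small minority is unlikely to move a forty-cell average much.

Unequal growth could also produce unequal crowding. All cultures start at the same low density, with about 20,000 µm² per cell, and subsequent differences are part of the ordinary variation among independent primary cultures. Since each heart supplies one preparation, between-heart variation includes that of isolation and culture, as is usual for such a measurement.

Finally, adhesions are nested within cells and cells within hearts. Averaging forty cells reduces the sampling error of each heart's mean to about a sixth of the cell-to-cell standard deviation, and separate pre-plating preserves six independent values, enough for a mean and an approximate spread.

None of these risks calls for further cultures. The lab can proceed, reporting the six heart means with their overall mean and standard deviation under the stated culture conditions.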